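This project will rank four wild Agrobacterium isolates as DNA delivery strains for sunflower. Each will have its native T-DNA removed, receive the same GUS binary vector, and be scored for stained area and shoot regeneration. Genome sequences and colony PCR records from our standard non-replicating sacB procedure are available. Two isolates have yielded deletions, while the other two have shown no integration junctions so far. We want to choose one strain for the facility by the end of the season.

Ranking only the finished strains could discard the best delivery strain merely because it was difficult to edit. Including unverified derivatives would also mislead, since retained oncogenes disturb regeneration. Extending the present screen is unlikely to close the gap, because suicide donors can give no first crossover in some backgrounds, and counterselection cannot supply one.

The two outstanding isolates will therefore be edited with replicating donors, which should allow recombination over many generations.

**Construction.** We will test each parent's antibiotic sensitivity first. A border-free pVS1 backbone will bear sacB, eforRed and its own resistance gene. Arms of about 1 kb, taken from outside the outermost T-DNA borders, will surround spectinomycin resistance and sfGFP enclosed by directly repeated FRT sites. This arrangement separates replacement from plasmid carriage, which resistance cannot do.

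**Recovery.** Electroporated cells will be selected for three days at 28°C, initially with 100 µg/mL spectinomycin. About eight colonies per isolate will be cultured individually overnight in drug-free liquid so that the donor can be lost. Cultures will then go onto M9 with spectinomycin and 10% sucrose. We will reject red survivors, restreak green ones on that medium, and reassess them once color has matured. PCR primed outside both arms must show replacement.

**Marker removal.** An unstable Flp plasmid will excise the cassette, as judged by loss of green and a smaller amplicon. Unselected growth and replica plating will establish that the helper is gone. The remaining FRT scar is acceptable for our purpose.

**Eligibility and ranking.** All four derivatives must show the deletion and an otherwise intact Ti plasmid by genome sequencing, and must fail to form galls where their parents do. Only then will we compare GUS delivery and regeneration across independent explant batches.

The design's reliability across strains is unknown, so we will track recovery for each isolate. Any that remains unedited will be reported as untested and given no rank.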